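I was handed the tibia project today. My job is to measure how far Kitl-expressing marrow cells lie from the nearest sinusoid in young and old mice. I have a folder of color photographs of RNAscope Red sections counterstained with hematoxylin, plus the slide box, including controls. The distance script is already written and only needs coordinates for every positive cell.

Those distances will depend on which cells make my list. If I pick them from these photographs, I will probably keep the large, heavily stained ones and lose small cells whose dots are buried against dark nuclei. I could end up mapping where staining is easiest to see. If crowding changes with age, that could even create an age effect.

So I need the slides first. The red deposit fluoresces, which means I can retake each field in brightfield and TRITC/Cy3 without staining anything. Brightfield will give me outlines, and the overlaid fluorescence will give me dots. I will leave border dots unassigned and distrust anything hazy or also visible in green.

I will photograph dapB identically, choose cutoffs that pass under 1% of its cells, and check RNA preservation on the positive control.

I know of no evidence on how much Kitl gets hidden. For each age and cell class, I will divide fluorescence-only positives by total fluorescence positives. Then I can run the script on the fluorescence calls and see whether slightly different cutoffs change the answer.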